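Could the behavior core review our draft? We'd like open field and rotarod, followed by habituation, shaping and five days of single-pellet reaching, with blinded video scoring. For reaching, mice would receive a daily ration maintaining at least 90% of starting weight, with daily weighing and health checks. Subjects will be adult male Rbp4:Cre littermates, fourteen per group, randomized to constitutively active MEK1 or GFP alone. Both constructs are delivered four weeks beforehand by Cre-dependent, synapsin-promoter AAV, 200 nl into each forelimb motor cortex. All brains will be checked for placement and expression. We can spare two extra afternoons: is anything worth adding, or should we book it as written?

Randomized Cre-positive littermates receiving GFP control for genotype, surgery and viral exposure. Adult delivery avoids developmental effects of MEK1, while local injection, Cre dependence and the synapsin promoter largely confine expression to the intended layer 5 neurons. Histology will catch misses. Open field and rotarod precede food restriction and will reveal gross motor problems, and reaching videos can separate fewer attempts from poorer accuracy. Another motor test would add little.

The more consequential issue is what the construct may do to the cortex. Sustained MEK-ERK signaling can increase excitability, and you will be driving it for four weeks, bilaterally, in excitatory neurons well placed to spread synchronized activity. That creates a risk of seizures, although the small injections may not be enough to cause them. Focal events here could appear as brief forelimb jerks or pauses, which would be scored as dropped pellets, missed reaches or early falls. You could then report a motor learning deficit that actually reflects intermittent seizures. Daily weighing and health checks could easily miss such events, and placement histology would not identify them.

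Undisturbed video would show whether abnormal movements occur outside the task, without adding training or fatigue. It cannot exclude rare or purely electrical seizures, but implanting electrodes throughout the cohort would be disproportionate without any sign of trouble.

Book the battery, and use the two spare afternoons just before it for home-cage video of both groups. Have a blinded scorer look for forelimb clonus, repeated jerks and abrupt arrest, applying the same criteria to the later reaching footage. If nothing appears, proceed as drafted and report that no overt seizures were observed. If events appear in the MEK1 group, involve the veterinarian, hold off on food restriction and obtain EEG from a subset. Confirmed seizures would call for a lower vector dose before attributing any deficit to motor learning.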